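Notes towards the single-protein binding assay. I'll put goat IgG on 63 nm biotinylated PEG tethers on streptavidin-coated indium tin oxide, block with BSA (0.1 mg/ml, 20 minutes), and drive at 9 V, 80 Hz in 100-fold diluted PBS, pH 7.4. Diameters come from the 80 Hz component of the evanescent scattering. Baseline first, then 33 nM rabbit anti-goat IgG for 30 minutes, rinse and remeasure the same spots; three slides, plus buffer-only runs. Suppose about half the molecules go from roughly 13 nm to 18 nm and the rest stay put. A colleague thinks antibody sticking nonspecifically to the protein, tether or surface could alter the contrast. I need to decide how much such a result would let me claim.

Your colleague's three sticking sites are worth separating, because your readout treats them differently. Antibody adsorbed on the oxide or BSA scatters light, but it doesn't swing on a tether, so it contributes little at 80 Hz. It could pin a tethered molecule, but that would reduce or abolish the signal. To mimic your result, added mass has to travel with the goat IgG.

That leaves the PEG and the protein itself. PEG binds proteins poorly, and although diluted PBS strengthens electrostatic attraction, nonspecific complexes would have to occupy half your molecules at only 33 nM and then survive rinsing. That calls for roughly nanomolar to tens-of-nanomolar affinity and slow release, which is ordinary for an antibody recognising its antigen and unusual for incidental contact between IgGs.

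The size change also fits. Taking volumes as additive, one extra IgG brings 13 nm to about 16.4 nm, and two bring it to about 18.7 nm. Binding can also change charge and therefore oscillation amplitude, so these diameters depend on the tether reaching full extension both before and after. A brief voltage sweep would confirm that 9 V is on the plateau. I wouldn't assign an exact stoichiometry from 18 nm, but a distinct increase beside unchanged neighbours is hard to explain by drift, especially with stable buffer-only runs.

You could claim single-molecule detection of antibody binding to about half the tethered goat IgGs, with specific recognition much the likeliest explanation. Nonspecific sticking is unlikely to account for it. Since buffer alone doesn't test specificity, add a run with 33 nM non-immune rabbit IgG before calling that demonstrated; I would expect almost no shifts. Don't convert the bound half into an affinity, because incubation time, epitope access and losses during rinsing all affect that fraction.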